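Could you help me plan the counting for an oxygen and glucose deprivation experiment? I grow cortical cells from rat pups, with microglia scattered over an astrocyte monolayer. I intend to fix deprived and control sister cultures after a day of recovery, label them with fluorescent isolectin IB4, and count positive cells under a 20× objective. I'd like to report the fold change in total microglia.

Taken straight from IB4, your fold change could show a gain even if the population stayed level. The lectin brightly marks round microglia in these cultures and misses ramified ones, so any rounding after deprivation brings previously uncounted cells into view.

Please add anti-Iba1, which shows both forms. Use it at 1:800 overnight at 4°C on fixed, permeabilized and blocked cultures, followed by an hour in a Cy3 or Cy5 secondary. Keep the lectin in the FITC channel.

Process the sisters together and photograph at least ten random fields from each without changing settings. On coded images, tally round, IB4-bright cells with constant size and intensity limits. Then uncover Iba1 and count all positive cells, recording those you had missed. Do this for both groups, since deprivation may alter that share. Lectin totals would be acceptable only if the stains picked out the same cells in both.

Report the round subset separately, and calculate your fold change as mean Iba1-positive cells per field in deprived cultures divided by the control mean.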